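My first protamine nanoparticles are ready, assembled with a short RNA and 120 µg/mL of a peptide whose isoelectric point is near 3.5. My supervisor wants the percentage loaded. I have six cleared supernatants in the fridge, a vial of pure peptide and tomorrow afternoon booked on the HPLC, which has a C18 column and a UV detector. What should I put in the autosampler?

Load standards and supernatants that have all received 75 µg/mL extra protamine. Injected alone, a peptide this acidic may partly stay behind and come off in the next run, which stronger solvent may not prevent. Plain standards would then respond too weakly and make your loading look low.

Prepare at least four concentrations in water, independently in duplicate. Each vial gets 190 µL of standard or supernatant and 10 µL of 1.5 mg/mL protamine, and must stay clear. Bracket the samples with standards, running about 3.5–66.5% acetonitrile with 0.075% TFA over 15 minutes. Confirm separate protamine and peptide peaks at 215 nm.

The recipe has only been shown to help one peptide, so include controls. Put a protamine-only blank after your top standard, both spiked and unspiked. Test recovery from one supernatant, and check that area holds steady up to your highest total protamine. Raise the spike if area grows or the spiked standard still carries over.

Plot the standards at their concentrations before spiking. Your percentage loading is 100 × (1 − free concentration in µg/mL / 120).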